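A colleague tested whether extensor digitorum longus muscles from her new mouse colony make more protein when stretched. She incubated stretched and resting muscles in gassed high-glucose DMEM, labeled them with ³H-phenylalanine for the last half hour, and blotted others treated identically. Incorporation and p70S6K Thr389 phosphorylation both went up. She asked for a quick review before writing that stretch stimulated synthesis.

Report the increase as planned. The bath deserves suspicion when muscles sit in Krebs-Henseleit buffer, where stretch can switch on mTOR with no detectable gain in synthesis, even with glucose and amino acids added. Hers were in high-glucose DMEM, which supports both responses, and her claim rests on incorporation itself. There is no reason to repeat the work in another medium. She should divide cpm per mg protein by the product of medium cpm per nmol phenylalanine and 0.5 hours, then compare stretched with resting muscles in the ordinary way.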